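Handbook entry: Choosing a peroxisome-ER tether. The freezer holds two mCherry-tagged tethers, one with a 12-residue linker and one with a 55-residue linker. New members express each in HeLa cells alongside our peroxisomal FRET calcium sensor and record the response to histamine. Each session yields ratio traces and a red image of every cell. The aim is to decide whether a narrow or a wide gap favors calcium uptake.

Compare the tethers with ACBD5 both intact and depleted, at matched targeting and position.

1. Cross both tethers and a non-bridging control with control and ACBD5 siRNA, 72 hours before imaging. Native contacts can conceal unequal rescue.
2. Match cells on peroxisomal mCherry and peroxisome distance from the nucleus. Linkers can alter both, so equal expression does not isolate spacing.
3. Test the tether-by-depletion interaction across independent transfections, because it shows whether depletion changes the comparison.

Pilot this first, since evidence is limited and the matching is untested. Claims about gaps also require electron microscopy.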